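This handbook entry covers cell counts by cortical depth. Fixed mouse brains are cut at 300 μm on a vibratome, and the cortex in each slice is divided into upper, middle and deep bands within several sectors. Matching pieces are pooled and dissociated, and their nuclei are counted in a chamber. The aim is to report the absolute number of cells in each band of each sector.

1. Leave one hemisphere unsliced and count its cortex whole. Slicing and fine dissection can lose a quarter or more of the nuclei without visible loss, so the pieces alone cannot establish the total.
2. Dissect the entire opposite cortex, matching the outer borders and white matter treatment. Any mismatch distorts the measured recovery.
3. Homogenize each pool in a known volume, such as 500 μl with DAPI, and sample from the homogenizer to avoid another transfer.
4. Compute F = intact count / summed pool counts. The tentative factor of 1.4 for gelatin-embedded 200 μm sections cannot be assumed for our thicker slices.
5. Multiply each pool by its own animal's F before averaging, because recovery can vary. Report raw counts and factors so that readers can retrace the calculation.
6. Compare F between animals, and compare intact totals with independent counts of the same structure. Corrected sums match by definition and verify nothing.
7. State that you assume symmetric hemispheres and equal proportional loss across pools and cell types. One factor cannot repair extra loss from a particular band.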